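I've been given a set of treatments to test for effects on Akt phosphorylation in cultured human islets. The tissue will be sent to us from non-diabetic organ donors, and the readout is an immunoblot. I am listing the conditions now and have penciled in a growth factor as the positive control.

I can't count on that lane. Transported human islets frequently resist insulin and IGF-1, partly because chronic mTOR/S6K1 feedback interrupts signaling beneath the receptor. I'll pair 100 ng/mL IGF-1 with MSDC-0160, which turns mTOR down, for 90 minutes, piloting 10, 20 and 50 µM. Success means that Thr308 and Ser473, each divided by total Akt, exceed the same donor's vehicle and ligand-only values. Findings vary among labs, so I'll compare the pair against each agent separately in our islets, and drop the sensitizer if ligand reliably suffices.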